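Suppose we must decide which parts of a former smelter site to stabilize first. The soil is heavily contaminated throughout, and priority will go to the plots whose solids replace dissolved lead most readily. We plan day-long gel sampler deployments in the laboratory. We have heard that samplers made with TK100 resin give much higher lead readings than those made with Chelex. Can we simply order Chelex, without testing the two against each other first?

Yes, you can start with Chelex. Divide its time-averaged lead concentration by the soil solution concentration, and you have the resupply ratio, R, on which to rank your plots.

Think about what the other choice would do to your priorities. In soil this contaminated, TK100 reads some three to ten times higher, so ground with an R near 0.2 on Chelex can show 0.7, or even more than 1. Limited resupply would look strong. The likely reason is that TK100 gives off protons that free sorbed lead, although differences between methods or runs may play a part.

Notice that I am calling Chelex the best first choice. It is not proven to give the true value, so state the resin alongside your ranking.

Testing becomes necessary when you want to read TK100 lead as resupply, or blame that resin for a disagreement. Then both samplers first go into a stirred, pH-buffered lead standard. TK100 is also your resin for strontium, or for strontium and lead isotopes together. For today's job, order Chelex and rank the plots with it.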